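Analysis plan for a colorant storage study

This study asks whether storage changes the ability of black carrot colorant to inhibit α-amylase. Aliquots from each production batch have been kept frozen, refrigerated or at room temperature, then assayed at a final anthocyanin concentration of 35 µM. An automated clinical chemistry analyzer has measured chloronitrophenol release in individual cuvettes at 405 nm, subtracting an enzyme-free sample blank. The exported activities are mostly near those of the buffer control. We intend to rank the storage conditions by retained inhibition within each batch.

Activities at or above the control will be classed as unresolved pending calorimetry. The analyzer depends on product color, which black carrot preparations can inflate enough to obscure inhibition. Its automatic blank does not remove this bias.

Each storage condition will be tested by single-injection calorimetry at 100 µM anthocyanin and again at the analyzer's 35 µM, alongside a pigment-free control. The cell will hold 1 mM substrate (S0) at 37 °C, and one injection will bring enzyme to about 5 nM. Baseline-corrected power P will be recorded to completion and integrated to give running heat Q and final heat Qtot. After confirming similar final heats, we will compare rates, S0 × P/Qtot, at equal remaining substrate, S0 × (1 − Q/Qtot).

If inhibition at 35 µM is evident only from heat, calorimetry will determine the storage ranking. Samples negative by both methods will be reported as showing no detectable inhibition at that dose.

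Because evidence from different laboratories is inconsistent, the analyst will verify pigment concentrations and check both instruments against commercial cyanidin-3-glucoside, holding enzyme, substrate and pH constant.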